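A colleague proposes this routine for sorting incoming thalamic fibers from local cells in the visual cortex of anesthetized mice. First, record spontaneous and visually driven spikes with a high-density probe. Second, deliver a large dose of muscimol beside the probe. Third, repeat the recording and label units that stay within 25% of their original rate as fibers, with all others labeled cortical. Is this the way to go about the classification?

Replace the 25% rule with a test of waveform and surviving activity. Under these conditions, thalamocortical axons themselves lose about four fifths of their firing on average, so the rule would call real fibers cortical. Because results vary across labs, verify the loss on your rig.

Mark units whose waveforms show a prolonged second peak over many sites. Provisionally accept those that still spike when neighboring cells have almost stopped. Then inactivate the visual thalamus while cortical suppression holds, and confirm the ones that lose nearly all their remaining activity.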